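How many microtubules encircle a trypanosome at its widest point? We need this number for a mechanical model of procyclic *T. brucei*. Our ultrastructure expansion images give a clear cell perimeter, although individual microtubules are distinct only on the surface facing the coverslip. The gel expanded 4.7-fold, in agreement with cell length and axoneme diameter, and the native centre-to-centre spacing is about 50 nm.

Most people would divide the perimeter by 50 × 4.7 = 235 nm. However, native spacing d becomes p = fd, where f is the corset's own expansion factor. Other structures cannot supply f. For this corset it appears near six, giving about 300 nm.

With uniform spacing, an imaged perimeter C holds N = C/p microtubules, so assuming 235 nm overcounts by nearly 30%.

Therefore, measure p first. Fourier-transform about ten flat patches, search 190–470 nm across the stripes, and confirm that the dominant band alone reconstructs them. Centre any narrower window on that measured mean, then calculate C/p.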